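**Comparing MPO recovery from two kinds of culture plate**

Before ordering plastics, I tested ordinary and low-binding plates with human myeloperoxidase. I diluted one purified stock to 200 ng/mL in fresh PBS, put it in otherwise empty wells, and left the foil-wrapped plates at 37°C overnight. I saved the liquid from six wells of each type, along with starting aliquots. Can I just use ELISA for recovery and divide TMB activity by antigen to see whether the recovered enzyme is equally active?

**Best answer:** Yes, use the ELISA for recovery and the ordinary activity-to-antigen ratio for the condition of the enzyme.

That ratio is misleading when people use it to compare the intrinsic activity of MPO secreted by different cell lines. Living cells and light-exposed culture medium make hydrogen peroxide, which inactivates a variable share of the enzyme without removing its antigen. Those experiments need catalase throughout conditioning. Your wells held purified protein in PBS in the dark, with neither cells nor medium, so those peroxide sources are absent. You have no reason to repeat the incubation with catalase.

You can proceed with the samples you have.

1. Handle the starting aliquots and recovered samples alike, with the same tubes, diluent and number of thaws.

2. Prepare both standard curves from the stock you put in the plates. Roughly 4–250 ng/mL suits a capture activity assay, and 0.5–30 ng/mL suits the ELISA. Dilute samples to fall within those ranges.

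3. Measure activity in your usual format. If that is antibody capture, coat high-binding plates with 2 µg/mL polyclonal anti-MPO, bind the samples, wash, and allow 30–45 minutes with TMB.

4. Determine total MPO in separate ELISA wells, because running the peroxidase reaction first can destroy antigen.

5. Calculate percent recovery as 100 × final total MPO / starting total MPO. Use amounts rather than concentrations if any liquid evaporated.

6. Calculate relative specific activity as 100 × active MPO / total MPO for each well, and compare the plate types using the six wells as replicates.

Lower recovery with an unchanged ratio points to protein sticking to the plastic. A ratio below that of the starting aliquots means that the enzyme left in solution lost activity overnight. Either outcome is relevant to your choice of plate.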